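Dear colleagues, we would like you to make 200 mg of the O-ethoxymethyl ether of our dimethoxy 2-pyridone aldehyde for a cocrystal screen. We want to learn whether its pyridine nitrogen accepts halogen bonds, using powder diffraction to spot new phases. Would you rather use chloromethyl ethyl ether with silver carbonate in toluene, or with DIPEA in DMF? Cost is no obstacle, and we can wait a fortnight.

Thank you for the request. The choice turns on whether a well-known preference between two sites carries over to an atypical reagent. These preferences belong to both reaction partners together, so replacing one can invert the result while leaving the formula unchanged.

Silver would be the conventional choice for an ordinary alkyl halide. A chloromethyl ether, however, has considerable oxocarbenium character and gives labile products, and probably for those reasons it can finish on nitrogen. That would block the very atom you want to study, and an empty screen would be misread as showing that it is a poor acceptor.

We would use DIPEA in DMF. For this type of aldehyde, silver carbonate can yield the N-isomer alone, and solvents of low polarity favour it, while DMF gives approximately 80% O-isomer in the crude mixture. The pattern is not widely established, so we will begin with a portion.

We will add 2 equivalents of base and then 3 of the chloride, under carcinogen containment, to a 0.3 M solution. After 3 hours at room temperature, we will extract and separate on silica. Please don't treat the minor isomer as equivalent in later synthesis, as its derivatives can form a convincingly purple anion with LDA that gives no ketone adduct. Your sample will come with a carbon spectrum, which should show the O-bound methylene near 91 ppm and none at 71–78 ppm.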